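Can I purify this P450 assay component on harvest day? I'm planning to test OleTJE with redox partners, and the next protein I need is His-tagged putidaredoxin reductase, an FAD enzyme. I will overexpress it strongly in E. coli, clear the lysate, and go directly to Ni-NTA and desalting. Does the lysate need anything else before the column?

Your same-day schedule is fine. The protein that benefits from a pause is an overexpressed CYP152 decarboxylase such as OleTJE itself, which comes out about half loaded with heme unless its lysate first spends 16 hours with hemin. What you are purifying here is putidaredoxin reductase, which uses FAD and has no heme pocket to fill. Hemin would only cost you a day and give you something extra to remove. Load the cleared lysate onto Ni-NTA and desalt as planned.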